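A measurement taken on the timetable of a fast process can make a slow one look dead. I met this twice in today's reading.

In cultured mouse cerebellar neurons, depleting the channel-associated protein DPP6 changes resting conductance much more at two weeks than earlier. Recording as soon as the marker glows can make a working knockdown seem useless. The cells probably need to mature, though longer depletion may contribute.

In tobacco relatives given genes for the bioplastic PHB, fluorescent reporters peak at three to five days, but the cytosolic polymer is measurable only later, probably because it builds slowly. Harvesting by the reporter condemns good constructs. In both cases, a convenient early moment stands in for the real finish.

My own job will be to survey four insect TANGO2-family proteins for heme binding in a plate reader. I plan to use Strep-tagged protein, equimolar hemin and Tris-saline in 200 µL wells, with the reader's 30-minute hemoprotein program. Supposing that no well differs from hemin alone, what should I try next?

Here too I would be letting a preset time decide, and anything still under way would count as nothing. The program corresponds to the early harvest, and the Soret peak of bound heme to the polymer, so I might discard four capable proteins.

Patience may be only half the remedy, though, for a reason that neither story predicts. A bacterial relative can take over four hours to give a peak with ferric hemin, while DTT makes it appear sooner and grow larger. Whether insect proteins do likewise needs checking.

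Before changing concentrations, I would pair wells containing 10 µM protein and 10 µM hemin, with and without 5 mM fresh DTT. Both conditions need hemin-only and protein-only wells, aged equally, because DTT can alter heme. I would keep the sealed plate dark at 20 °C, scan over six hours, and look for a control-subtracted peak rising near 412 nm.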